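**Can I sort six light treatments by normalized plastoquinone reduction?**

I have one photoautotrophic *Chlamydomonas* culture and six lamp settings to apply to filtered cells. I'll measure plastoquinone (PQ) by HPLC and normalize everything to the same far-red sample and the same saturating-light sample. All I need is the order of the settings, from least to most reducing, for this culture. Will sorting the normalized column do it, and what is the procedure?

**Accepted answer:** Yes, the standard calculation gives you the order.

There is a problem when people read that column as the true percentage reduction of the photosynthetic pool. Photoautotrophic *Chlamydomonas* on filters has about half its total PQ reduced after a 30-second saturating exposure, DBMIB or no DBMIB, yet roughly two-thirds after five minutes in weak white light favoring photosystem II. Anyone who needs 100 to mean a maximum should test their most reducing light against the reference on split cultures, and can try reporting the unscaled fraction ahead of the index.

You only want a ranking, and all six samples share one pair of references. Each has the same number subtracted and is divided by the same positive number. The index therefore rises linearly with the reduced fraction, and no two samples can swap places, wherever the real maximum lies.

Here is the procedure:

1. Put 10–15 million cells on a glass-fiber filter for each setting and each reference.
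2. Light the six test filters as planned.
3. For the low reference, use far-red above 700 nm at 50 µmol photons m⁻² s⁻¹ for ten minutes. For the high one, use white light at 2,000 µmol m⁻² s⁻¹ for 30 seconds.
4. Without taking a filter out of its light, grind it quickly in dry ice-cold ethyl acetate.
5. Quantify plastoquinol in two aliquots, one fully reduced with 5 mM NaBH₄. F is the amount without NaBH₄ divided by the amount with it.
6. Work out 100 × (F − F_ox)/(F_red − F_ox), with F_ox from the low reference and F_red from the high one.

If two settings come out at 115 and 140, leave them that way, because cutting both to 100 would manufacture a tie. Go ahead and sort the column.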